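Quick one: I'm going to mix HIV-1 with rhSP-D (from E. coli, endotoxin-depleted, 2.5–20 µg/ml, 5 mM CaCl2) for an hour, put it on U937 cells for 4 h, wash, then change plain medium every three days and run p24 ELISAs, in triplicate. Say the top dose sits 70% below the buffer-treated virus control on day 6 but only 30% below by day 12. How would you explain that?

The timing matters here, because SP-D is present only for the preincubation and the four-hour infection. It can bind gp120 glycans and reduce entry, but after washing and feeding with plain medium, progeny virus spreads essentially unopposed.

Could the protein instead have killed cells, leaving fewer to make p24? To explain the result alone, it would need to remove something like 70% of the productive capacity after a four-hour exposure. That is a lot to ask of 20 µg/ml SP-D, and depletion makes endotoxin carried over from E. coli an unlikely cause too. Regrowth after toxicity could narrow the gap, so the curve doesn't exclude it, but viable counts beside an uninfected, protein-treated well would readily show a loss that large.

The calcium also does more than support lectin binding, since at 5 mM it can precipitate with phosphate in the medium and alter virus delivery or stress cells. Provided your buffer control contains the same calcium, that affects both arms and is unlikely to create a 70% difference.

The likeliest explanation is that rhSP-D partly blocked the initial infection and so delayed the growth curve. Fewer cells were infected at the start, and the virus that escaped then spread. If both cultures kept expanding exponentially at the same rate, the 70% gap would persist. Its shrinking suggests that the control is levelling off as susceptible cells run short or the culture becomes crowded, while the treated culture catches up from 30% to 70% of control. Your absolute p24 values on days 6, 9 and 12 should show that flattening. There is no need to invoke resistance, and day 6 is the better reflection of the initial inhibition. I'd report partial inhibition with delayed spread after a single exposure.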